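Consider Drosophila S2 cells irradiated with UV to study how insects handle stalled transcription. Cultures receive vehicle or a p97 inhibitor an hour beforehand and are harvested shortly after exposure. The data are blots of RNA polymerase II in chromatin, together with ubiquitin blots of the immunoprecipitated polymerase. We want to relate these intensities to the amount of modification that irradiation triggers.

Let conjugates C form at rate aU, where U is free ubiquitin, and disappear at rate kC. Starting from zero, C = (aU/k)(1 − exp(−kt)), or approximately aUt early on. Supply therefore dominates removal. Pretreatment against p97, like proteasome inhibition, probably lowers U, so conjugates can fall sharply even as protein accumulates on chromatin.

Accordingly, measure early without inhibitor, dividing ubiquitin by recovered polymerase and normalizing to unirradiated vehicle. Evidence comes from human cells and is mixed across laboratories, so compare both treatments, with and without UV, and measure U.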